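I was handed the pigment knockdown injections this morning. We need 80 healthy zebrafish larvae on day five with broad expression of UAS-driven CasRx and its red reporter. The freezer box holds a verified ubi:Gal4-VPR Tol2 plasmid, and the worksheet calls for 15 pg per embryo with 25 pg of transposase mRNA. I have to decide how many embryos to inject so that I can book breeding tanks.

My first instinct is to double the count for losses, but this mix should leave almost nothing alive by day five. Extra clutches would mostly buy me a few escapers with little driver. I need to change the construct.

I will use QF-VPR and move CasRx and its reporter under QUAS. QF's DNA-binding domain is far better tolerated than Gal4's when fused to the same activator. That ranking rests mainly on one laboratory's work, so I will set the dose here.

I will try 1, 3, 7.5 and 15 pg, with about 100 embryos each across three clutches. Transposase stays in, since leaving it out could make a harmful dose look safe. My controls will be transposase alone and a frameshifted driver with transposase. I will count normal, deformed and dead fish through day five and confirm that red larvae actually lose pigment.

Then I can divide 80 by the healthy, red fraction of all injected embryos. If that is half, I need 160 and will book tanks for 200.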